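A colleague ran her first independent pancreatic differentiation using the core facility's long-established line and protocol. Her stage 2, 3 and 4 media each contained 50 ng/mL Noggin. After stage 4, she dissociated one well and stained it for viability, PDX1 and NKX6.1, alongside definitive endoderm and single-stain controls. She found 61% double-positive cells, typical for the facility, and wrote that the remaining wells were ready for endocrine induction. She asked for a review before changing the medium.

Her conclusion is sound, and she should go ahead.

A reviewer should ask how the cells were patterned before accepting this percentage. In cultures grown without a BMP inhibitor, PDX1+/NKX6.1+ cells can themselves express CDX2 and other intestinal genes, and an impressive count may be followed by almost no C-peptide. Those cultures call for a CDX2 co-stain, with triple-positive cells reported as a share of the double-positive population.

Her media contained Noggin across stages 2–4, so the condition behind that problem is absent. She is also repeating a protocol already established for this line. The standard review is therefore enough, and it runs as follows.

1. Confirm that the sampled well resembled the others in density and appearance, since it stands in for the whole plate.
2. Exclude debris, doublets and dead cells. Doublets and nonspecific staining can both inflate a double-positive count.
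3. Check compensation with the single-stain controls, and set the PDX1 and NKX6.1 boundaries against definitive endoderm.
4. Divide the double-positive events by all live single cells, and compare the result with the facility's records. Her 61% is typical.
5. Start the usual endocrine induction on schedule in the remaining wells.
6. Measure C-peptide+/NKX6.1+ cells at the end, and file that yield beside the stage 4 result.

Nothing here justifies holding the plate for another antibody. The review would be different if she had altered the recipe, for example by replacing sustained Noggin with LDN193189 during stage 2 alone. That shortcut can lower CDX2 and preserve both progenitor markers without improving endocrine differentiation, which is why recipe changes must be judged by endocrine output. She made no such change, and her notebook entry can be countersigned as written.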